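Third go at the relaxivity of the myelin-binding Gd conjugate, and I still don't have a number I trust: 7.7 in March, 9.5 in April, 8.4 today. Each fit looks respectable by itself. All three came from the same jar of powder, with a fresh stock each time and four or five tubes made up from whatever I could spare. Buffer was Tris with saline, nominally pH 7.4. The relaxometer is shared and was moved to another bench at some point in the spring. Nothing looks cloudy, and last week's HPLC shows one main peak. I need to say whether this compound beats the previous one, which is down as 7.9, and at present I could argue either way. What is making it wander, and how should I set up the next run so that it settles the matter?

My bet is stock concentration, since small weighings of a hygroscopic powder can easily wander by 10%. Next is sample temperature, especially after the move. If it's a peptide conjugate, it may also self-associate, which slows tumbling and raises r1, so check whether April's tubes were the most concentrated. For now, you can't call a winner.

Run both compounds in one session, because 7.9 is uncertain too. Make three independent stocks of each in one batch of buffer, adjusted to pH 7.4 at 37 °C, and measure their Gd by ICP. Prepare a blank and six matched concentrations from 0.02 to 2 mM, solubility permitting, replicating the blank and lowest tube. Equilibrate for ten minutes at a verified 37 °C, and alternate compounds. Read a gadoterate tube first and last to catch drift.

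Calculate (R1 minus blank R1)/concentration for each tube. If it's constant, use the slope. If it rises, compare the compounds at the reliable concentration nearest your expected tissue level.

If ICP correction removes the scatter, it was the stocks. Claim a win only if the difference's 95% confidence interval across stocks excludes zero. Otherwise, call them comparable.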